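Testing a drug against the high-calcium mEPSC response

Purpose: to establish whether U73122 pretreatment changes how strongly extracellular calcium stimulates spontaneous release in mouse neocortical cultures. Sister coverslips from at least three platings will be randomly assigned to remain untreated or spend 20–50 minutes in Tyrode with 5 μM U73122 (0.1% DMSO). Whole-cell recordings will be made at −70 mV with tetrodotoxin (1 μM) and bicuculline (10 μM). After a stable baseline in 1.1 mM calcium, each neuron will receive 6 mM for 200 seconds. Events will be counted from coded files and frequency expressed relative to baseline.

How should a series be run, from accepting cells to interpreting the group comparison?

Your treated coverslips receive DMSO as well as U73122, so it is worth asking whether the solvent could alter fusion. Substantial membrane effects generally need percent-level concentrations. At 0.1%, roughly 14 mM, DMSO equilibrates quickly across membranes and gives no sustained osmotic stimulus. It would also have to change the fold response to calcium, since a simple scaling of release cancels on normalisation. That is unlikely to decide your result, although giving controls the same time in Tyrode with DMSO is an easy refinement.

U73122 itself is thiol-reactive and can affect calcium handling independently of phospholipase C (PLC). This doesn't undermine your question of whether pretreatment changes the response, but it limits the mechanism you can assign. If it shifts resting frequency, the ratio could also change through its denominator, so keep the absolute rates alongside it.

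Run the series as planned, interleaving groups within each plating, using freshly diluted drug and logging exposure times. Set acceptance criteria beforehand, such as series resistance below about 25 MΩ with under 20% drift, stable holding current and a steady baseline long enough to collect roughly 100 events. Never accept or reject a cell by its calcium response. Record one neuron per coverslip, keep perfusion and magnesium constant, apply 6 mM calcium for 200 seconds, and return to 1.1 mM to document recovery. Divide the frequency in a fixed late window, such as the last 60 seconds, by that cell's baseline, then compare log ratios between groups, accounting for plating. Controls should show a clear increase. A similar increase after treatment, with a confidence interval excluding a meaningful difference, means that this pretreatment leaves calcium stimulation intact. A smaller increase from comparable baselines means that it attenuates the response, and the inactive analogue U73343 would then help test whether PLC is responsible.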